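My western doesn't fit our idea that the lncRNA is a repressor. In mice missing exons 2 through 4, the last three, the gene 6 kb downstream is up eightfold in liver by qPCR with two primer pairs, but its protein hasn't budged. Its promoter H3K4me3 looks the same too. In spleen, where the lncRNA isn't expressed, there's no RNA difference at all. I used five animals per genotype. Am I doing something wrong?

Your western is probably right. By deleting the last three exons, you removed the lncRNA's polyadenylation signal but left its promoter, so transcription probably continues into the downstream gene. The resulting fusion RNA would register by qPCR but translate poorly, because of upstream start codons or a missing first coding exon. That fits the unchanged H3K4me3 and the lack of effect in spleen.

Test it by RT-PCR on your liver RNA, with a forward primer in lncRNA exon 1 and reverse primers in the neighbor's exons 2 and 3. Include wild type and no-RT controls, and sequence the product. Splicing usually skips the neighbor's first exon, which has no acceptor, so a qPCR across its own exon 1 to 2 junction should show little increase. If you find no spliced fusion, check the 6 kb gap for readthrough and try 5' RACE.

If the extra RNA does start at the gene's own promoter, consider the antibody or translational buffering. Validate the band with a knockdown sample and a lysate dilution series, then check whether the extra RNA is on polysomes.

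I wouldn't call the lncRNA a repressor from this allele. Knocking it down in wild-type hepatocytes with antisense oligos, alongside CRISPRi at its promoter, would test that without making another mouse.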